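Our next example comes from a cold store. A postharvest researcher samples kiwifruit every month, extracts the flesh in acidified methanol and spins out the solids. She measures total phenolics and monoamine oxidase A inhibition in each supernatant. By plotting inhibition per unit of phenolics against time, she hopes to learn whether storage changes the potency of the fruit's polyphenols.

Her plot could also be tracking protein. In apple, thaumatin-like protein survives such extraction, gives a Coomassie band near 33 kDa, and yields a fraction that inhibits this enzyme. That evidence doesn't establish the same for kiwifruit, so she should run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE at each time point. If bands appear, she should separate protein by non-denaturing gel filtration, collecting the sticky polyphenols beyond one column volume. After confirming removal and remeasuring phenolics, she can assay both fractions against matched blanks and plot each separately.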